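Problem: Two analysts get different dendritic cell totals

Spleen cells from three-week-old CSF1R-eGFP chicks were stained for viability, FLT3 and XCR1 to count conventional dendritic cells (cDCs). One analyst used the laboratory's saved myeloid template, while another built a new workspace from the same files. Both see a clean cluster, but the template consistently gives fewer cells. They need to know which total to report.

Such gaps arise when a template selects eGFP-positive cells upstream. Approximately a fifth of splenic cDCs lack clear reporter fluorescence despite carrying the same surface CSF1R as the rest, so that gate silently discards them.

Check the hierarchy and delete any eGFP parent gate. Plot FLT3 against XCR1 for all live singlets, and report the FLT3-high XCR1-positive cluster as total cDCs. Use eGFP afterwards, purely to describe that cluster. Regate every file instead of scaling old totals, because the missing share is only loosely known and may differ between birds.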